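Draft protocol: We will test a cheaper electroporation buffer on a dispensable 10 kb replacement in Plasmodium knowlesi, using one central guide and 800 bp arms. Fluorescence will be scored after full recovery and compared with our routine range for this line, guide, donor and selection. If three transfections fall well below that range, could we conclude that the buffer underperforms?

Comments: Fluorescence from unintegrated donor is an early problem, which scoring after recovery avoids.

Judging against an expected yield can mislead when that expectation carries another class's rates. Other organisms, for instance, suggest that distant arms are nearly useless, whereas this parasite gives about half edited with 800 bp arms at 5 kb, without a second guide.

That error requires a benchmark from unlike cases. Yours comes from the same parasite and design, so it already includes the effects of distance and arm length. A consistent shortfall would reasonably count against the buffer.

1. Keep the single guide and 800 bp arms.
2. Run and score the three transfections.
3. Compare them directly with your routine range.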